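How can something happen in cells and leave no trace in the assay?

Young brain organoids contain an enzyme that converts the thyroid hormone T4 into T3, yet their medium can show no T3. To be detected there, the product must survive and leave the cells, which possibly retain or destroy it.

Kidney cells in perfused chips can die without raising the injury marker KIM-1 in the outflow. The marker must be both made and shed, and some compounds possibly reduce shedding. Both assays demand something beyond the event of interest.

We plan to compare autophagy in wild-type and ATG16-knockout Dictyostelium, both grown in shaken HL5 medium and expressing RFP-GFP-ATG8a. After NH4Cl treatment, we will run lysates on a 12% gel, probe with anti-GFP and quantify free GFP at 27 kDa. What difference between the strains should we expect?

This signal also has a second condition, and activity that fails it goes uncounted. Like export of T3 or shedding of KIM-1, separation of GFP from RFP is an additional event. In NH4Cl-treated Dictyostelium, autophagy can remove ATG8a and leave RFP-GFP intact, with no detectable free GFP. Both strains would then score near zero, hiding the knockout's defect. Expect the difference at about 54 kDa instead, but confirm this, since other constructs may behave differently.

1. Treat both strains with 100 mM NH4Cl twice, for two hours each, alongside untreated controls.
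2. Keep 20–100 kDa on the blot.
3. Check that the 54 kDa band reacts with anti-GFP and anti-RFP and is weaker in the knockout.
4. On the anti-GFP blot, subtract background and compare strains by the 54 kDa signal divided by the sum of the 54 and full-length 70 kDa signals.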